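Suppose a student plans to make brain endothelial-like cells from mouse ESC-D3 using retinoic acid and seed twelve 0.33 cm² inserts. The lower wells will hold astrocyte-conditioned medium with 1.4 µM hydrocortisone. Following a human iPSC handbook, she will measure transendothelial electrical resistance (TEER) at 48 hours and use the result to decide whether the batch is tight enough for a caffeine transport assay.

**1. What would a low reading at 48 hours tell her?**

It would say little about batch quality, because good cultures also read low then. These cells remain below half their plateau on day 3 and reach about 400 Ω·cm² around day 7. The handbook's timing suits human cells that peak early.

**2. How should she prepare and maintain the inserts?**

She should coat with 80 µg/mL collagen IV and 20 µg/mL fibronectin, which yields around twice the TEER of laminin-511. Each insert needs 3.3 × 10⁵ cells, or 1 × 10⁶ per cm², and fresh medium daily. She must include 10 µM all-trans retinoic acid both during endothelial differentiation and on the inserts, since TEER otherwise reaches only about 100 Ω·cm².

**3. When should she add the caffeine?**

She should wait for the plateau, although nobody yet knows why it comes so late. To follow it, she subtracts a coated cell-free insert's resistance from each reading and multiplies by 0.33 cm². Days 5–10 are usable, and she should book day 7 or 8, taking inserts steady at 300 Ω·cm² or higher.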